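Dear colleague,

A virologist would naturally assume that particles porous enough to admit DNA building blocks must also lose IP6, the small molecule that steadies their core. Yet non-replicating HIV particles, gently opened with the peptide melittin, make DNA without added IP6. Remaining membrane may hold the core together, though the evidence is thin.

The general point is that conditions good enough to give a signal may still leave an alternative to the thing being tested. Now to your project.

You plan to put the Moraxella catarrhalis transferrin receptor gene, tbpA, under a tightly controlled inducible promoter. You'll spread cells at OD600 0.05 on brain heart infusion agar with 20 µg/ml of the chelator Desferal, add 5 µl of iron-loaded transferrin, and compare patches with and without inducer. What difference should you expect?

You are withdrawing one support and judging by the end product alone. If another support remains, withdrawal will seem to achieve little. Your receptor corresponds to IP6, and the leftover membrane to iron that probably escapes transferrin and enters by other transporters. Expect good growth without inducer, which you might blame on a leaky promoter.

A clear background won't protect you, since at 20 µg/ml cells with no tbpA at all grow like wild type. As with melittin, titrate, but use a true deletion as your standard. Run it beside wild type from 10 to 50 µg/ml, and accept levels where it fails and wild type grows strongly, likely 30–50. Compare induction at both ends, because the highest levels can make even accessory functions look essential, and keep the deletion in every run.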